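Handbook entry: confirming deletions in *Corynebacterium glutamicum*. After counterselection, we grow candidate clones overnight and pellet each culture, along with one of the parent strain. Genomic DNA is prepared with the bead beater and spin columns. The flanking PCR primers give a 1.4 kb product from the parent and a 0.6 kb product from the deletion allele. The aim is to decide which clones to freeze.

The longest product is only 1.4 kb. Beads can shear this organism's DNA to 2–8 kb, which matters when long reads require about 20 kb. Since detergents alone fail, those jobs call for mixed detergents with DTT and protease-containing Zymolyase. This screen does not.

1. Bead beat as usual, because force opens the tough envelope and leaves ample template length.
2. Purify on columns to remove PCR inhibitors.
3. Amplify beside parent and water controls to identify the undeleted band and any contamination.
4. Freeze clones showing only the 0.6 kb band, which indicates the deletion.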